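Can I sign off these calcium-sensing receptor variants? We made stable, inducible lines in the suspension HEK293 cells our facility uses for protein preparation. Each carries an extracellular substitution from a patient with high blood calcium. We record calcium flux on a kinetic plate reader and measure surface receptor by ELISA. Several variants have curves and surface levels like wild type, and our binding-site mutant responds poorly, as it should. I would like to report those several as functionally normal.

A response curve reflects both the variant and the cell that made the receptor. Production cells can make a defective receptor signal and reach the surface normally, perhaps because they fold marginal proteins better. Stable expression and a flux readout do not remove that risk. Your binding mutant cannot expose it either, since a broken binding site fails even in a forgiving cell.

Before signing off, repeat both assays in a parathyroid-derived or renal tubular model and in an unrelated line not used for production. Keep constructs and timing alike. Include wild type, empty vector, benign and pathogenic variants, and a mild folding mutant if one exists. Cells in which that mutant looks healthy cannot clear your variants.

Within each host, subtract the empty-vector response and divide by the similarly corrected wild-type response. Take cutoffs from that host's controls. Report normal for two passes, damaging for two failures, and otherwise host-dependent or indeterminate.

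Support for this effect is limited and its frequency is unknown. Running your suspension cells in parallel will show whether it affects your panel.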